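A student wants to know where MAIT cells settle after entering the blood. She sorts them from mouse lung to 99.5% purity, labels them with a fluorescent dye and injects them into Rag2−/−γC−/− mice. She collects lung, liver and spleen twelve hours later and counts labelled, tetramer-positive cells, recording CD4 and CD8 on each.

Question 1. Use the sorted cells without further treatment and compare organ counts directly. Why is that sufficient?

Answer. Twelve hours is too short for rare conventional T cells to multiply appreciably.

Question 2. When would sorting be insufficient?

Answer. Over weeks, contaminants expand in these hosts. Brief, early anti-CD4 plus anti-CD8 then removes them while largely preserving eventual MAIT frequency and subsets.

Question 3. Should she add those antibodies anyway?

Answer. No. Preservation describes a graft that has had time to expand. At twelve hours, antibodies could distort her counts and staining.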